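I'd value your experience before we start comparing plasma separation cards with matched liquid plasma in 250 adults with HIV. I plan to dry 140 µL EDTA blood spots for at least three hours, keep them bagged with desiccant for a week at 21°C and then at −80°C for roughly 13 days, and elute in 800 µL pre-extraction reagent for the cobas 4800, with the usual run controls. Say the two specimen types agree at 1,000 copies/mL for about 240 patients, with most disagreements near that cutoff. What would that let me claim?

You could claim that the cards classify patients at 1,000 copies/mL much as liquid plasma does, with 96% agreement and a 95% confidence interval of roughly 93 to 98%. That supports using them to detect virological failure with this assay and handling.

Disagreements near the cutoff are what I'd expect from a sound method. Repeat viral loads can differ by around twofold, and the card supplies much less plasma, so someone at 800 or 1,300 copies/mL can easily land on either side. Your handling is sensible too, since the membrane holds back the cells whose HIV nucleic acid inflates whole-blood spot results, and dry RNA should keep well over that period.

I'd report sensitivity and specificity with their intervals, because the number of patients above 1,000 sets how precisely you know the detection rate. Add the direction of the ten disagreements and a Bland–Altman plot of log values for pairs quantified by both methods. Then state the claim for EDTA blood on cards kept a week at 21°C before freezing.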